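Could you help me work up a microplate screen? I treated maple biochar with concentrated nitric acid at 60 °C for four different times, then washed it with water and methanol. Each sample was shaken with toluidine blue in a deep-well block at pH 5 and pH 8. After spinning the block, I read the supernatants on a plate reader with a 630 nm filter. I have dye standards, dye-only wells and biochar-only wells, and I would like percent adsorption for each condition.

Each well's reading comes from everything left dissolved after the spin, and that may include pieces of your sorbent. Nitric acid oxidation can leave biochar shedding brown fragments despite thorough washing. They seem to bind dissolved dye, moving its band roughly 35 nm to the red. Your filter then samples the side of the band, so dye still in the well is counted as adsorbed. For a Gaussian band 80–100 nm wide at half height, the calculated signal loss is about a third. Biochar-only wells correct for the brown color but miss the change in the dye.

Hold the percentages until you have done the following for every material at both pH values.

1. Shake the biochar in dye-free buffer at the screen's dose and contact time, then centrifuge. Keep this leachate, and treat any brown tint as a warning.
2. Using a scanning instrument, record full spectra of the leachate, test supernatant and dye-only control.
3. Subtract the leachate spectrum from the test spectrum. Peak position and shape should agree with the control within replicate scatter. This is the deciding comparison.
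4. Add known dye concentrations to solid-free leachate and compare the blank-corrected spectra with buffer standards. A difference reveals interference. This extra check is reasoned from the proposed binding and is not an established test.
5. Where shape and response hold, calculate 100 × (C0 − Cf)/C0 from the control concentration C0 and residual concentration Cf.
6. Where the band moves, report the leaching and shift, mark adsorption as unquantifiable by this assay, and leave the sample unranked. Changing filters will not help, since bound and free dye may absorb differently. A number needs a separately validated method, such as chromatography with spike recovery.

If you remake the series, try gentler oxidation. The evidence on which treatments leach is narrow, so scan those batches too.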